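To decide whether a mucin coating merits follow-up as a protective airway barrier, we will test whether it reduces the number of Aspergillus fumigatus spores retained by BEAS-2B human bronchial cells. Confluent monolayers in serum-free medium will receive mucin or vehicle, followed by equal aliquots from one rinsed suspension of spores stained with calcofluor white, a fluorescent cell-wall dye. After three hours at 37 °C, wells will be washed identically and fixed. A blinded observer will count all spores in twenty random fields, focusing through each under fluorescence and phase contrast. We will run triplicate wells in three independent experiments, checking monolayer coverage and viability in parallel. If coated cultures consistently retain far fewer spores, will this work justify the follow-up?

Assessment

Calcofluor binds chitin and related wall glucans, so labelling could change how sticky the spores are. However, both groups receive the same stained suspension, and rinsing removes free dye that might otherwise affect the cells or the coating. Any general change in adhesion is therefore shared. To mislead you, the dye would have to create a large mucin effect that unstained spores lack, and there is little reason to expect that.

Could mucin simply make spores harder to see? Resting spores can stain weakly, and a coating could add haze or hold them above the focal plane. That would matter if you were measuring total fluorescence. Your blinded observer is counting individual spores through the depth of each field, with phase contrast to reveal these refractile bodies, two to three micrometres across, even when they are dim.

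The spores will also change during incubation. Within three hours at 37 °C they may begin to swell, but germ tubes generally take longer, so tangled hyphae should not distort the counts. Some may be internalised, but those are still retained by the cells, which is your stated endpoint. Likewise, spores that bind mucin and leave with it during washing represent a real reduction, much as trapping and clearance do in an airway.

Finally, coated wells might retain fewer spores because cells were damaged or detached, carrying spores away. Your coverage and viability checks would expose a loss large enough to explain a major difference. Uneven washing or patchy settling could affect a single well, but is unlikely to favour mucin repeatedly across random fields, triplicate wells and three independent experiments.

A large, consistent reduction would justify the follow-up, and I am fairly confident this design would identify it correctly. Whether the coating protects a living airway is the question for that next stage, so go ahead as planned.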